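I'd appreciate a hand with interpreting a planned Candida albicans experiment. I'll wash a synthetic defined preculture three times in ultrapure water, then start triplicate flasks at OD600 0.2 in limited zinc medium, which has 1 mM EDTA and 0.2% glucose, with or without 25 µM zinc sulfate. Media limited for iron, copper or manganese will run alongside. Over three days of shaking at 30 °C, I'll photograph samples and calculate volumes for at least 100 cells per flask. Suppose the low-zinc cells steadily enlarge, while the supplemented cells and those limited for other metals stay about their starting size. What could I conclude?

The detail that stands out is the 1 mM EDTA, which binds several metals besides zinc and could itself stress the cell surface. For that to explain the enlargement, though, the supplemented cells should enlarge too. They see the same EDTA, and 25 µM zinc occupies at most 2.5% of it. They also share the water washes and low glucose. The unchanged size under iron, copper or manganese limitation further argues against a general response to metal shortage.

You could therefore conclude that zinc limitation causes progressive cell enlargement in this C. albicans strain, and that the response is specific to zinc among the four metals under the conditions tested. A steady increase over three days would fit cells continuing to grow while division slows, although size measurements alone don't establish that mechanism.

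Plot volume against time, using the three flasks as your replicates, and show the cell distributions as well, so readers can see whether the whole population enlarges or a subset becomes especially large.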